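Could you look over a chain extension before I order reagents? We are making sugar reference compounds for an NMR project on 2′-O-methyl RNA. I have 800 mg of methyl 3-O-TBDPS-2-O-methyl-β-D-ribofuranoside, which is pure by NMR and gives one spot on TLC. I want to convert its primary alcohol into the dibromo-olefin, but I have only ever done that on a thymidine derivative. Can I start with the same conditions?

Most people would try IBX oxidation followed by CBr₄/PPh₃, and that is the right choice here. The sequence runs into trouble with 2′-O-methyluridine and 2′-fluorouridine, where unprotected uracil may react with the aldehyde and N3 should be benzoylated first. Your methyl glycoside has no nucleobase, so there is nothing of that kind to protect.

Oxidize as usual behind a shield, then add the dried crude aldehyde to CBr₄ (2 equivalents) and PPh₃ (4 equivalents) premixed in cold dichloromethane. Try a small portion first, as with any new sugar.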